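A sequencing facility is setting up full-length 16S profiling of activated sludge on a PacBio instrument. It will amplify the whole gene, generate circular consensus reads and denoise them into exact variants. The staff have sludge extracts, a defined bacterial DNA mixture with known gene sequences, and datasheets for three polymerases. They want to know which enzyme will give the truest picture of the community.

Follow one strand through PCR. If it acquires a wrong base, it usually becomes a rare near-copy of an abundant sequence, which denoising can correct. If it stops short, it can anneal to another organism's gene and be completed as a chimera. Circular consensus then reads that hybrid accurately, denoising may accept it, and a chimera caller often misses it.

Advertised fidelity describes only the first event. The second is harder to repair and needs its own measurement.

Since a simple chimera joins the start of one template to the end of another, known templates let you list the possibilities. Amplify the defined mixture with each enzyme at the planned and lower cycle numbers. Compute all two-parent joins, and flag reads matching a join at least three bases better than any intact reference. The chimera percentage is 100 times flagged reads over all reads.

Select on that percentage, denoised errors in unflagged reads, and yield from sludge, cycling no more than necessary. Rankings from short amplicons may not hold for the whole gene.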